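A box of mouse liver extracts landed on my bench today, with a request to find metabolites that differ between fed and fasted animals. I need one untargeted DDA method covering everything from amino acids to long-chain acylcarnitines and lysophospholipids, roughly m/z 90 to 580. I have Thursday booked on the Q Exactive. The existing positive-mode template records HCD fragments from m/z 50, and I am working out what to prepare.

I will keep the first mass at m/z 50, since that retains small diagnostic ions, including the amino acid fragments at 70, 72 and 84.

Such a wide spread of precursors would make me pause if I were collecting Orbitrap HCD spectra on a Fusion. There, fragments above about five times the first mass can be weak, so starting at 50 can harm spectra for precursors beyond roughly 250. My booking is on a Q Exactive, however, where starting at 50 works. I have no reason to raise it or to spend extract on a second injection.

That leaves the ordinary preparation. I will run a few standards at stepped normalized energies of 10, 30 and 50%, looking for a residual precursor around 15–45% of the base peak. Even the Fusion reports are mixed, and any instrument is best judged by its own spectra, so my usual head-to-tail library check will include a lysophospholipid alongside the small compounds. Then I can queue the livers using the template.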